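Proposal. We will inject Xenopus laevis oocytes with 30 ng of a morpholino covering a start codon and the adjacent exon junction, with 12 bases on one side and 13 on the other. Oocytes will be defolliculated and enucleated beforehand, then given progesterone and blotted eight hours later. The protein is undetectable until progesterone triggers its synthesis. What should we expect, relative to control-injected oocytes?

Review. A lingering store of protein often defeats such experiments, but you start with none. I did pause over the target, which crosses a join made during RNA processing. An oligo can pair with part of such a site in the precursor and, probably by getting in the machinery's way, prevent the join. In embryos, about 12 matching bases can leave an intron in place, so an apparent translation block may really be a splicing block.

That requires pre-mRNA undergoing splicing, however. Your oocytes have no nuclei, and their maternal message is already spliced. If the morpholino is effective, expect the band to appear in controls and be weak or absent in treated oocytes. Run the blot as proposed, and read that difference as reduced translation.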